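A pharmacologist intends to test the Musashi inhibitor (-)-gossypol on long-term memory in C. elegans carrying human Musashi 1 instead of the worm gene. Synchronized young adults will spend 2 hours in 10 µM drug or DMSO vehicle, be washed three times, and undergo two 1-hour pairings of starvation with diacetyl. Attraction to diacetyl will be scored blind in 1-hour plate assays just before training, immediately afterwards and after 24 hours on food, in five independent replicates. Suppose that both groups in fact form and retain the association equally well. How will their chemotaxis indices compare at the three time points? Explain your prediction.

The two groups should have about the same chemotaxis index at all three time points. Both will be strongly attracted to diacetyl before training, show much less attraction immediately afterwards, and recover partly by 24 hours, remaining below their starting values to the extent that the memory persists.

The index depends on movement and smell as well as memory, so worms sickened by gossypol could miss the odour and appear to remember better. That would require substantial impairment, however. A healthy adult crosses an assay plate in minutes, so an hour allows even a somewhat slow worm to arrive. A single two-hour exposure at 10 µM is also modest for an animal whose cuticle limits drug uptake, and three washes end the exposure. Immediate impairment would show in the pre-training assay, and disabling toxicity that first appears after a day on food is unlikely at this dose.

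With handling shared and learning and retention equal, the two curves should overlap within the ordinary scatter of the five replicates.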